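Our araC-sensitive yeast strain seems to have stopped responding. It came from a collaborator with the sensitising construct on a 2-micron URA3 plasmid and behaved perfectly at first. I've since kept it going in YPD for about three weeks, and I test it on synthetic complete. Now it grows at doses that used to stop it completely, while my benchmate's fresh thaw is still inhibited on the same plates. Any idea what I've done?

You've most likely lost the plasmid. Neither YPD nor synthetic complete selects for URA3, so plasmid-free cells can take over in three weeks, and araC then selects for them.

To confirm, plate for single colonies on YPD and replica plate to SC without uracil, with your benchmate's strain as a control. I'd expect many of yours to fail. If they all grow and remain resistant, suspect a mutation in the construct or host.

Either way, restart from the frozen stock, or retransform a fresh host. Use SC without uracil for both precultures and drug plates, and check that the old dose works again. Freeze several vials straight away and start each experiment from a recent streak, since uracil selection keeps the marker but cannot guarantee a working construct.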